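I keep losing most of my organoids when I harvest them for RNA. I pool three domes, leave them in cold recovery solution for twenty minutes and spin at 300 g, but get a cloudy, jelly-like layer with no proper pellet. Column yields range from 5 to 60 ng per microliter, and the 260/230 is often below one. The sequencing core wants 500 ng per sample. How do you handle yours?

I'd skip recovery and lyse the domes directly. That jelly is almost certainly undissolved matrix holding your organoids, so they get discarded with it.

1. Remove all medium and add 1 ml of TRIzol across the three domes. Pipette until uniform and leave for five minutes.
2. Add 200 µl of chloroform, shake and spin at 12,000 g for 15 minutes at 4°C.
3. Mix the aqueous phase with an equal volume of 70% ethanol and load your column, including the DNase step.
4. Add an extra ethanol-based wash, spin dry for two minutes and elute in 30 µl.

The low 260/230 probably reflects guanidine carryover, exaggerated by dilute RNA. You need about 17 ng/µl in 30 µl, so aim for 25 to cover quality checks, and measure by Qubit because NanoDrop is unreliable at your low end.

If you need intact organoids, break up the domes with a BSA-coated tip and rock them in at least ten volumes of cold recovery solution for 45 to 60 minutes. Spin at 500 g for five minutes at 4°C, and repeat with cold PBS if gel remains.

Try one spare sample first, then process everything identically. If direct lysis still falls short, pool five or six domes or ask about a low-input library prep.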